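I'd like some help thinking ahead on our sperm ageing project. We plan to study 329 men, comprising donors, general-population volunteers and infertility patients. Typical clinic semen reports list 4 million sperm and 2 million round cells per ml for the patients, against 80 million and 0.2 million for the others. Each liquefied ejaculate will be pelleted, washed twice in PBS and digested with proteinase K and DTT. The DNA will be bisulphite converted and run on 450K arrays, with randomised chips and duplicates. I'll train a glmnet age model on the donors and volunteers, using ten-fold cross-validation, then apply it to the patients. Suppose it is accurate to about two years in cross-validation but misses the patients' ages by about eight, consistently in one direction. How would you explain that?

Follow what each step keeps. Liquefaction removes no cells, pelleting collects round cells alongside sperm, and PBS washes away plasma without selectively lysing anything. DTT opens sperm chromatin, but proteinase K digests the round cells too, so all their DNA reaches the array. Bisulphite damages DNA, but should do so similarly in both groups, and randomised chips make a batch offset unlikely.

The mixture matters greatly. If round cells are diploid, 2 million carry as much DNA as 4 million sperm, making roughly 50% of patient DNA non-sperm, against 0.5% in your training men. Some will be immature germ cells, but even a modest leukocyte share could move methylation at clock sites by more than years of ageing do. Cross-validation on nearly pure sperm cannot reveal this, and duplicates will reproduce it.

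I would therefore attribute the eight years mainly to cell composition, with its direction set by the model's weights, before invoking altered ageing in infertility. Check somatic methylation at DLK1 and imprinted loci, and whether the error tracks round-cell fraction. Then purify all groups identically by gradient and somatic cell lysis, confirm purity and retrain. I expect the offset to shrink substantially.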